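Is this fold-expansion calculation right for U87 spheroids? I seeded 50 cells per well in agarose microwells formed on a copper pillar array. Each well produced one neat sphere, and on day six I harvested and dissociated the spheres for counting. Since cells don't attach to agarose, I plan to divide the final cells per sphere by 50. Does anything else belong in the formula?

Your denominator should be cells delivered minus cells left outside the sphere at the start. Separating agarose from pillars, even polished or coated ones, can damage the walls, and cells wedge there without attaching. Somewhere around 10–50% may be held back, mostly for days, so dividing by 50 can understate expansion. That range is too uncertain to use as a correction. Seed again, count test dispenses, and image the full wall height in several wells per batch at your starting time. Keep 50 only if delivery matches and essentially every cell has joined.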